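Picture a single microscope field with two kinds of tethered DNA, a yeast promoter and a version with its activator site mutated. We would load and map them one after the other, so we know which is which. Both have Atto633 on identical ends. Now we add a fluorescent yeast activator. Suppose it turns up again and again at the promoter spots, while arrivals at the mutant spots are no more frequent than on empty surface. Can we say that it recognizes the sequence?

Go ahead and read this as sequence-dependent binding, with the ordinary background correction. Take the arrivals per promoter spot per minute, and subtract the rate in equally sized patches that have no DNA.

Why might you have hesitated? Because the dye we use to find DNA can sometimes attract the protein we're watching. That seems to be the case for Atto633 and human TFIID carrying Atto565-Tris-NTA, on polystyrene-coated glass. A protein sitting on the dye looks just like a protein sitting on the DNA, and empty patches can't reveal it. With that pair, you put a restriction site in the labeled primer and snip the dye away between mapping and adding protein.

But look at our mutant. It has the same dye, on the same end, bathed in the same protein solution. If the dye were drawing the activator in, both sets of spots would light up. Our mutant stays at background. What distinguishes the two DNAs is the binding site, and the signal follows the binding site. So keep your templates as they are, and report the corrected promoter rate.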